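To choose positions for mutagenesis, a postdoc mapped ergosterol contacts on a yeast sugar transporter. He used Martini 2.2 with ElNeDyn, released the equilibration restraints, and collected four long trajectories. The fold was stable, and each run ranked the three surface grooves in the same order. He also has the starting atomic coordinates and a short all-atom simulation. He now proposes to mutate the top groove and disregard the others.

The ranking needs one more check, which is whether the grooves kept their shape. ElNeDyn links backbone beads, so a bulky side chain that belongs against the core can turn into the lipid, blocking sterol or giving it a false contact. The fold still looks stable, and all four runs can share the error. Evidence for this comes from one position in monoamine transporters, so he should test his own protein as follows.

1. List the bulky residues, especially aromatics, in and beside each groove, including sites known from homologs.

2. Map the atomic coordinates to beads. For each residue, define x as the distance from its outermost bead to a core backbone bead, and record the reference value x₀.

3. Plot x through the existing runs. Flag residues that leave x₀ and remain exposed to lipid.

4. Treat a flip as artificial if experimental structures and atomistic simulation consistently show the residue inward. A homology model alone is weaker support. Leave stable residues, and those also mobile atomistically, unrestrained.

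5. Calculate occupancy separately for native and flipped frames. The total is p = f·p_native + (1 − f)·p_flipped, where f is the native fraction. Rerun if an artificial flip changes occupancy or native frames are too scarce to judge.

6. For that rerun, apply V = ½k(x − x₀)² to the affected residues. An internal distance lets the protein tilt and diffuse. Start with k ≈ RT/σ², where σ is the atomistic standard deviation of x, and tune it only to reproduce orientation.

7. Restart from the correct orientation and keep this restraint throughout equilibration and production, since releasing it allows the flip to return.

8. Confirm that x matches the reference and distant sites barely change, then report occupancy with and without the restraint.

He can then choose his mutations from the ranking of intact grooves.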